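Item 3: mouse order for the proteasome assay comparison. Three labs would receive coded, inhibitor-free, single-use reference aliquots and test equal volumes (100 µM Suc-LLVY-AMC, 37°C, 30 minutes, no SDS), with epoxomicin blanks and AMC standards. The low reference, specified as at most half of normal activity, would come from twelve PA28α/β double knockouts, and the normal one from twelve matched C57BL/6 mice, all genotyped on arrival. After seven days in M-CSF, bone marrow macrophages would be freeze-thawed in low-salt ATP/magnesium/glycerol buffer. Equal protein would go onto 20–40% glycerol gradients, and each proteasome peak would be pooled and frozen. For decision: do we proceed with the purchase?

The knockouts lack an activator that strongly stimulates Suc-LLVY-AMC cleavage by the 20S proteasome, which makes them look like a natural low reference. But the specification concerns the activity in a fixed volume of pooled gradient material. To meet it, PA28α/β would have to account for at least half of the activity remaining in the normal pool after preparation and freezing.

Several details make that doubtful. ATP, magnesium and glycerol preserve 26S proteasomes, whose 19S caps open the gate without PA28, and both genotypes have them. The macrophages receive no interferon gamma to raise PA28 above its basal level. Low salt and the absence of SDS favor retaining a PA28 effect, but the activator binds reversibly and may partly separate from the core during a long gradient run. Any such loss makes the normal material more like the knockout. The two pools could therefore have similar activities, though findings on PA28 loss vary from lab to lab, and differences in peak width or pooled volume could outweigh whatever genetic effect survives, since equal protein is loaded before the gradient but equal volumes are tested afterward.

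The existing controls do not secure the required gap. Genotyping confirms the deletion, epoxomicin blanks account for cleavage by other proteases, and AMC standards put the three instruments on one scale. All could work perfectly while the low reference came out near normal. A twofold difference is possible, but it is a poor assumption on which to buy twelve double knockouts.

Nor does the comparison need a genetic difference. The laboratories need coded samples with reproducibly different activities, which can be made from a single normal pool. Diluting part of it to about one third in matching gradient buffer keeps glycerol and ATP constant and leaves a margin below the limit.

Do not buy the knockouts. Order only the normal mice and prepare the low reference by dilution. Assay one thawed aliquot of each level before shipping, releasing them if the ratio is at most one half and diluting further if it is not.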